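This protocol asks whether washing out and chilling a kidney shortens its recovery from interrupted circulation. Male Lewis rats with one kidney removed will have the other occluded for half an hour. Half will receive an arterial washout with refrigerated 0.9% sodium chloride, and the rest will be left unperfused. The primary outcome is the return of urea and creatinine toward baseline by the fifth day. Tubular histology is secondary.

Add an arm given 4 °C preservation solution, and analyze saline as a possible harm. Unwashed kidneys should already be recovering by day 3, whereas saline washout can deepen injury and sustain it through day 5. Cooling's benefit depends on the liquid: preservation solution injures less, especially at 4 °C, while saline does comparable damage at 4 and 15 °C. Compare each washout separately with occlusion alone, two-sided, and never pool them as "cold." Support is limited and inconsistent across laboratories, so confirm the ranking in a Lewis pilot first.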